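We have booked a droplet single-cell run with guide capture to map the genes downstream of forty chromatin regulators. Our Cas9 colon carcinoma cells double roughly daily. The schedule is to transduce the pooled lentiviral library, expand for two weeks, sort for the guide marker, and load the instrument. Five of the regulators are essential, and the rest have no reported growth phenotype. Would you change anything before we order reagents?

Move the main run to day 4, and sample the essential regulators on day 2. Responses visible on days 3–5 can disappear within a week of transduction, even for non-essential genes, as knockouts adapt or get outgrown. Capturing a cell's guide does not prove that it is null, so single-cell data remain vulnerable.

Experience varies between laboratories. Check a few guides first by bulk RNA-seq on days 2, 3, 4, 5 and 7 against matched controls, and adjust the booking to the earliest reproducible response. A blank at two weeks alone would settle nothing.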